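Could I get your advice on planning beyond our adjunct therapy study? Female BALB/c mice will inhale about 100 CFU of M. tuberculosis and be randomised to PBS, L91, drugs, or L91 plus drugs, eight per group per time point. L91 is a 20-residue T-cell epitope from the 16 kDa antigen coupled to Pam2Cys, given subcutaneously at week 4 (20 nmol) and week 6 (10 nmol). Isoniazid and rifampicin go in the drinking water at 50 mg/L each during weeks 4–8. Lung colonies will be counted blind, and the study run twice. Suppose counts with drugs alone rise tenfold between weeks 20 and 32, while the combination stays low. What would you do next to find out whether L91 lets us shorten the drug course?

I'd run a duration study with relapse as the endpoint. Give a sterilising regimen, including pyrazinamide, for perhaps 8, 12, 16 and 24 weeks, each with and without L91. Count colonies when treatment ends, then culture whole lungs and spleens from roughly 15–20 more mice per arm three months later. You want a shorter course plus L91 to match the full course alone, because staying low could mean suppression without cure.

Could Pam2Cys alone be responsible? Its direct stimulation should fade long before weeks 20–32, and even a lasting nonspecific effect would still be a benefit of L91. That bears on mechanism, so I'd go straight to testing duration.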